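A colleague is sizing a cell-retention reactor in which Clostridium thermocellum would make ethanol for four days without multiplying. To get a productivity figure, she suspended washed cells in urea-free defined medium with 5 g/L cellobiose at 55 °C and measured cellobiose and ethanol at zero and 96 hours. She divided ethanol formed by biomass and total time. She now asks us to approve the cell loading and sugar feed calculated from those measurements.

A loading based on this figure could overstate the biomass needed, because the average probably includes days of inactivity. Nitrogen-deprived C. thermocellum tends to slow after a day and leave about half its sugar. Loss of ammonium activation of pyruvate-forming enzymes is a possible, unproven explanation.

Before approval, she should repeat the assay with urea present and sulfur limiting. That means dropping sodium sulfate, replacing other bulk sulfates with chlorides, and lowering cysteine from 0.1 to 0.01 g/L in carefully deoxygenated medium. Washed cells started at OD600 0.6 to 0.7 should roughly double, and only samples from the plateau onward count. Complete-medium and sugar-free controls should run alongside.

The feed calculation also needs glucose, since cellobiose fermented equals moles consumed minus half the moles of glucose released. She should measure acetate and lactate too, as both take substantial carbon.

She should then size the reactor from successive interval rates, because activity drops rapidly at 55 °C. The design will apply to sulfur-limited cells, and since this recipe has had little testing, her pilot must cover all four days.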